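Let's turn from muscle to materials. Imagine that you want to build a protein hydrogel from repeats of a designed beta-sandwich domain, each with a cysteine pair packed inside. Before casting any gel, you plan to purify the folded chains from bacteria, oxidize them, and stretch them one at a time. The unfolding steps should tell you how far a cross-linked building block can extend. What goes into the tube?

You might say peroxide. Yet buried cysteines in folded rabbit titin I65–I70 remain mostly unpaired after three days of that. What works there is 0.3% hydrogen peroxide with 1 mM CuCl₂, overnight at room temperature.

Your designed domain may behave differently, so split the batch. Give one portion nothing, one peroxide, and one both reagents, matching the overnight temperature and cleanup. Pull hard and long enough to open unbonded domains too, and compare the proportions of shortened steps. If you get enough bonds without copper, leave it out. Otherwise, use it if it raises the yield.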